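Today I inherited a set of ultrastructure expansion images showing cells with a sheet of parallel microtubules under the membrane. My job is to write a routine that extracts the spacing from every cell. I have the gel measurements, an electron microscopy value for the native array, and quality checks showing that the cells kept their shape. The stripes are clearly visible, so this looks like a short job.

My routine needs a search window, and the tempting centre is native spacing times gel factor. But that assumes this array swelled as the gel did. The *Trypanosoma brucei* corset shows why I can't assume so: its period is around 300 nm, an apparent sixfold enlargement, where gel, body length and circular axonemes point to roughly 4.7-fold and hence 235 nm. Shrinkage in the EM reference might explain some of that, but a tight window would miss the peak either way. Nor can I borrow six as a correction, since it is thinly sampled and specific to that structure and preparation.

So I'll start by hand with ten or so flat regions beside the coverslip, averaging just the slices through the sheet and avoiding unresolved bundles. In each 2D Fourier transform, I'll look at right angles to the filaments, from 0.8 to 2 times the predicted period, and log the main band's boundaries as 1/frequency. An image rebuilt from that band must show the stripes, and one rebuilt without it should mostly lack them.

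The final window will sit on my measured mean and span the regional variation. I'll quote measured period over native centre-to-centre spacing next to the gel factor.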